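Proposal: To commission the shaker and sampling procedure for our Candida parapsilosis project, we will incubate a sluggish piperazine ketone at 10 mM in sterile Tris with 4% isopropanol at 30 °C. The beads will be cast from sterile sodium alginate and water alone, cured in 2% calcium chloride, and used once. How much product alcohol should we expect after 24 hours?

Review: A slow substrate and a conventionally chosen gel would normally prompt me to query the setting agent, because it can affect the working of an enclosed catalyst. When this yeast is inside the beads, zinc can deliver substantially more conversion of difficult ketones than calcium, making it the first thing to try for single runs.

Whether zinc assists the reductase or lets substrate reach it more easily, though, there must be a reductase present. These beads contain no cells, and hence no enzyme or NADH. Neither gel will by itself make isopropanol reduce a ketone appreciably in neutral water at this temperature.

Expect no measurable product alcohol. Calcium beads are entirely suitable for checking the shaking and sampling, and the run can proceed as proposed.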